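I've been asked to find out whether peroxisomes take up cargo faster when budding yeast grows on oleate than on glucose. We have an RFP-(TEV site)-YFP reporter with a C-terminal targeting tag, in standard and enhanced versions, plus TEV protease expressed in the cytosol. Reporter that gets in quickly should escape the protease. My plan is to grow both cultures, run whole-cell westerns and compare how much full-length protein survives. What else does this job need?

I should score import by where the RFP ends up. Early cutting strands it in the cytosol, while imported RFP stays inside even if cut later. On glucose, fast and slow tags can look equally cleaved although imaging separates them. That rests on one reporter's unquantified blot, and oleate is an open question, but matching lanes couldn't establish matching import.

In each medium, I'll take confocal images of both tags at zero, low, intermediate and high protease, then divide peroxisomal by cytosolic RFP brightness. On glucose at high protease, the enhanced tag should score roughly tenfold higher. I won't convert to percent imported, which requires an assumed peroxisomal volume. Since oleate expands that compartment and may shift expression, I'll also check organelle size and protease levels.

For protease-free confirmation, I'll express tagged VioE-YFP from moderate pRPL18B with cytosolic VioA and VioB, and measure prodeoxyviolacein by HPLC against *pex5Δ* in each medium. Less pigment indicates better import.

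I'll book the confocal, and use westerns for this comparison only if quantified bands separate my two tags in both media.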